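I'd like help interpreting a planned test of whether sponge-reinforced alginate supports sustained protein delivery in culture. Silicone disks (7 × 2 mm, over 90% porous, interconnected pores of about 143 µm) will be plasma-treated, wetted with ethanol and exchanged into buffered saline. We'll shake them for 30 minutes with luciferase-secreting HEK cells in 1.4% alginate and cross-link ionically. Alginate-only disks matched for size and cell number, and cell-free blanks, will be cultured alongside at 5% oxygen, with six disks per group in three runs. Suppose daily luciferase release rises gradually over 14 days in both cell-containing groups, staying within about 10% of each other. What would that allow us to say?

Plasma treatment and ethanol wetting let alginate fill the sponge, creating a continuous hydrogel through which nutrients and proteins diffuse. Could the water-repellent silicone obstruct them? It occupies under a tenth of the volume, and the connected pores are over ten thousand times wider than luciferase, so it adds only a small detour. Silicone also passes oxygen readily. Any substantial barrier should show up as lagging release relative to alginate alone.

With blanks at background, you could say that reinforced disks sustain secretion and release of active protein for 14 days at 5% oxygen, comparably to plain alginate. The shared gradual rise most likely reflects cell growth in both.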